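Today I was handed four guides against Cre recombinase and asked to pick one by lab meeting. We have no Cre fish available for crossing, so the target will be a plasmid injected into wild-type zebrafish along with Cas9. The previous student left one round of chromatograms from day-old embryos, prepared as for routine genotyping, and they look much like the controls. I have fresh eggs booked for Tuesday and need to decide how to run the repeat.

Normally I would lyse whole embryos, but that also harvests cytoplasmic plasmid, which apparently goes mostly unedited. It could swamp the indels from nuclei, so those quiet chromatograms don't justify abandoning any guide yet.

On Tuesday I'll put 10 pg of plasmid into the cell, then about 3 fmol of ribonucleoprotein into the yolk, twice our dose for genomic sites.

Wednesday's nuclear isolation is the essential change. I need ice-cold buffer with 5 mM MgCl₂, 125 mM NaCl, 100 mM glycine and 20 mM HEPES, pH 7.6. Twenty dechorionated, washed embryos get ground in 20 µL and spun at 10,000 × g. I then resuspend the pellet in 200 µL, layer 200 µL of 1 M sucrose in PBS below it, spin at 5,000 × g, and redo the cushion. I'll allow 8 minutes at 4°C per spin. Proteinase K, heat inactivation, backbone PCR and TIDE follow.

There isn't much evidence on how large the dilution is, so I'll sequence the first supernatant alongside. More indels in the nuclei would tell me that the separation helped.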